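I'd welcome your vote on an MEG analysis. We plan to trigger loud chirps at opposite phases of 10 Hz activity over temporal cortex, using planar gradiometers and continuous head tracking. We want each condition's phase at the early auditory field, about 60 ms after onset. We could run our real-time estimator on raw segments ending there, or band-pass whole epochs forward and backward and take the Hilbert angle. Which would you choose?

Your two options differ in whether they can see beyond the instant being measured. That matters when something big is about to happen in both conditions, since a two-sided filter spreads it into earlier samples and can lend both the same apparent phase.

For you, the big event is the auditory field near 100 ms and what follows it. Filtering whole epochs could understate the separation, and suggest that the trigger hadn't worked.

In frontal EEG with loud sounds and strong alpha, zero-phase estimates can go from opposite at onset to roughly 40° apart at 60 ms, while causal ones stay around 170°. The later response probably leaks backward. Accurate onset phases are thus no safeguard, and convergence is no proof of poor targeting. For your sensors this is a suspicion, and I'd expect less of it if the evoked field is small beside the rhythm.

Take the segments ending at the time of interest. Use an endpoint-corrected Hilbert transform with a causal band of 7.5 to 12.5 Hz, and score targeting at onset. Because that filter lags, describe the 60 ms result as where the earlier rhythm was heading. To test the suspicion, add the average response to random-phase chirps onto muted trials and run both methods. If only the zero-phase estimates converge, your analysis can produce the collapse without any reset.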